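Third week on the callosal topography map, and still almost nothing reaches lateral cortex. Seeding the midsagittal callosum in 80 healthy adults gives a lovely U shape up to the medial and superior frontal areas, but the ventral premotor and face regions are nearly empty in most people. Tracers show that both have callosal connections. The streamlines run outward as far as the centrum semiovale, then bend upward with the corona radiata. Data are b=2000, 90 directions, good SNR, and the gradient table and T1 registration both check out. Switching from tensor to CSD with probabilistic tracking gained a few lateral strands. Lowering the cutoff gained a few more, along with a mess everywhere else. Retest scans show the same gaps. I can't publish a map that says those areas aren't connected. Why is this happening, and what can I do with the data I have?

This is almost certainly the known crossing problem in the centrum semiovale. Lateral callosal fibers must cross both the corona radiata and the superior longitudinal fasciculus, and streamlines get captured by the stronger upward route. The bias is systematic, so it survives retesting, and lowering the cutoff mostly admits noise.

First, inspect the FODs on a coronal slice at the bend in five subjects. If a left-right lobe continues through the crossing, the tracker is the problem, which is my bet. If it vanishes or merges with the vertical lobe, work on the model: check the response function, use lmax 8, and try single-shell three-tissue CSD.

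If the lobe is there, reverse the seeding. Seed the gray-white interface of each cortical parcel, including ventral premotor and face cortex, require the midsagittal callosum, and stop there. Exclude the internal capsule, thalamus and brainstem. Start with a few million attempts per parcel, restore your usual cutoff, and compare maximum angles of 20, 30 and 45 degrees. Tighter angles discourage switching bundles but can lose real curves. Map where each parcel's streamlines cross the midline, normalizing each parcel separately, since a winner-take-all map of raw counts will erase the lateral areas again.

If that remains sparse, try bundle-specific tractography in scilpy, which boosts orientations consistent with a template bundle, or track on a population FOD template, where weak lobes are often clearer. Targeted searches can also produce false routes, so fix the settings on a subset, then check retest agreement and the expected order, with premotor fibers crossing ahead of motor fibers, and face ahead of hand and foot.

Should some regions stay empty, you can still publish. Show the proportion of subjects with a reconstruction for each parcel, label the gaps as unresolved by tractography, and cite the tracer evidence. Your map can support where connections cross the callosum much better than how strong they are or whether they are absent.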